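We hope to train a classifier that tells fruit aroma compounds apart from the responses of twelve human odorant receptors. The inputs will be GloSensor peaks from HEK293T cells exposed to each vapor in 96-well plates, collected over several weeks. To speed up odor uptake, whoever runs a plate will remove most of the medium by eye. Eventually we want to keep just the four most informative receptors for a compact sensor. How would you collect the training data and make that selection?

Fix the medium at 50 µL per well for the whole project, including the blanks, and drop the step of removing it by eye. Less liquid means less signal in this assay, with about two thirds of the peak lost between 50 and 20 µL. I would apply that precaution to all twelve receptors.

This matters more than your choice of classifier. A useful receptor could sink into the noise in drained wells and be discarded. Uneven draining would also distort the pattern across receptors, and the model could learn an operator's pipetting as though it were an aroma. Rescaling each plate cannot repair differences between its wells.

Have everyone follow the same routine.

1. Spread each aroma across days and operators, and include unstimulated wells for every receptor on every plate.
2. Incubate the cells at 37 °C for two hours in CO2-independent medium supplemented with 4% GloSensor reagent. Dispense a measured 50 µL and leave it in place.
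3. Suspend a 7 mm cotton ball over the medium in each well, and allow a 20-minute equilibration.
4. Dose the cotton with 150 µL of the aroma compound at 100 µM in water. In a few control wells, dose it with forskolin, which does not evaporate.
5. Measure for one hour, taking a reading every five seconds. Split the work into runs small enough for your reader to keep that pace.
6. Repeat any run in which the forskolin controls light up, since liquid has been reaching the cells.
7. For each receptor, calculate the stimulated signal minus the mean unstimulated signal at each time, and use the largest value as the model input.

Once those data are in hand, compare four-receptor subsets by cross-validation, holding out entire days. Build the sensor around the subset that best identifies the aromas on days it was not trained on.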